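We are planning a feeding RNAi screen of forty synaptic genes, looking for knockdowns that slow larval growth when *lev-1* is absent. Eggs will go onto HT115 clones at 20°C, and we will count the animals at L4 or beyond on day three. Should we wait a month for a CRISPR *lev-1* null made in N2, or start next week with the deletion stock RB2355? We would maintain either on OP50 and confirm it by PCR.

Wait for the CRISPR null. RB2355 is severely delayed on HT115 even without RNAi, because it also carries a mutation in the copper importer gene *chca-1*. Expect it to need about four days to reach mid-L4, so even your empty-vector controls would be too young on day three. A CRISPR *lev-1* deletion grows normally on that food. PCR would confirm only the listed deletion, and your OP50 maintenance plates would give little warning, since loss of *chca-1* is nearly silent there.

When the new line arrives, time it from egg to mid-L4 beside N2, both on OP50 and on the empty-vector HT115 plates you will use for screening. Start from bleached eggs to avoid carrying bacteria across, since just 1% OP50 in the lawn lessens the *chca-1* delay.

Should you later need the RB2355 allele itself, outcross it and choose a genotyped line that keeps the deletion and grows normally on pure HT115. This screen needs only loss of function, so start with the CRISPR null once it shows no extra delay on your plates.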